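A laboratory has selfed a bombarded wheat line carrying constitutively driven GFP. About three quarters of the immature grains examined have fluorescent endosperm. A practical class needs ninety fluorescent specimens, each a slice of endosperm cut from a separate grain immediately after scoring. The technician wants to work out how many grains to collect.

Collect about 120 grains, plus spares, and select directly on endosperm fluorescence.

With one hemizygous expressing locus, each parent gamete lacks the insert half the time. Thus ½ × ½ = ¼ of grains are dark, matching the observed count. N grains supply about 3N/4 specimens, so N = 90 ÷ ¾ = 120. Collecting 140 comfortably covers sampling variation.

A further factor, measured for each event, is needed when endosperm is used to predict seedling expression, because embryos can carry silent inserts. Here the scored endosperm is itself the specimen, so every positive grain counts.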